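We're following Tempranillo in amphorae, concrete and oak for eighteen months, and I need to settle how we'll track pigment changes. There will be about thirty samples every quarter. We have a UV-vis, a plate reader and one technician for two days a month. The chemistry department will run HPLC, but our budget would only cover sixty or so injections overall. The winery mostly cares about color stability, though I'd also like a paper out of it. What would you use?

I'd run the modified Somers assay on the plate reader for every sample and save HPLC for a subset. It gives color density, hue, anthocyanins and SO2-resistant pigment, your best index of stable color, and thirty samples fit into two days.

Centrifuge, then dilute 1:10 in model wine (12% ethanol, 0.5% tartaric acid, pH 3.4) three ways: plain, with 0.1% acetaldehyde, and with 0.375% sodium metabisulfite. Read at 420 and 520 nm after an hour. Also dilute 1:50 in 1 M HCl and read at 280 and 520 nm after three hours in the dark. Use triplicate wells in UV-transparent plates and correct for path length. Scan undiluted wine from 380 to 780 nm in a 1 mm cuvette for CIELAB color, and record pH and free SO2.

Make color density and resistant pigment your primary outcomes. Somers anthocyanins come from a subtraction that leaves little as pigment polymerizes, so after a year matched new barrels can vary by 30 to 50%, which extra wells won't fix. HPLC or the pH-differential assay may scatter less, so check on the same samples before choosing your paper's anthocyanin method.

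For HPLC, run three independent vessels per material at 0, 6, 12 and 18 months. Those 36 injections leave room for standards and repeats. Freeze aliquots at -80 °C every quarter and run them together.

If the paper will focus on tannin, use the Harbertson-Adams assay instead, which adds tannin and separates small from large polymeric pigments but takes more bench time.

Before filling, freeze plenty of aliquots of the starting wine and put one on every plate, so you can tell assay drift from aging.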